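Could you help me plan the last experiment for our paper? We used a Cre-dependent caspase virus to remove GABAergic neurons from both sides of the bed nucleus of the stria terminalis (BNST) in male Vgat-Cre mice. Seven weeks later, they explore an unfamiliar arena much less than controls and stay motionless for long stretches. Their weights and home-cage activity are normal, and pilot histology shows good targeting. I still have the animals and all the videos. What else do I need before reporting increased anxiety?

You need EEG with synchronized video during the test itself. The neurons you removed help inhibit the posterior basolateral amygdala, which can drive severe seizures, and their loss can make mice epileptic within one to two months. A seizure can pass for freezing, and the postictal suppression that follows keeps a mouse still. Because new surroundings appear to provoke attacks, good health at home and accurate targeting cannot settle this.

1. Have someone blind to group review your videos, including the transfers. Use modified Racine stages: 1 for facial movements, 2 for head nodding, 3 for unilateral forelimb clonus, 4 for bilateral clonus with rearing, 5 for falling and 6 for death. Check your records for unexplained deaths.
2. Even if the videos look clean, implant both groups with frontal and parietal skull screws and a cerebellar reference, since cameras miss subtle seizures.
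3. After recovery, record video and EEG at 1 kHz for several home-cage days, then straight through the transfer and a test in a fresh arena. The transfer and test matter most.
4. Set detection thresholds from baseline and control traces. Inspect every immobile bout for spikes and for high-amplitude discharges followed by flattening, the mark of a generalized seizure.
5. Report how many mice seized in each group. Analyze exploration with and without seizures and their aftermath, ending each exclusion when the EEG recovers.

A surviving difference could still reflect chronic epilepsy, and a short clean recording can miss sporadic or deep events. The evidence for provocation by novelty is only observational, so compare your own home-cage and arena seizure rates.

To learn what these neurons normally do, use acute reversible inhibition or test earlier, keeping the EEG because neither is known to be seizure-free. For now, write that ablation reduced exploration and that seizures are a possible cause.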